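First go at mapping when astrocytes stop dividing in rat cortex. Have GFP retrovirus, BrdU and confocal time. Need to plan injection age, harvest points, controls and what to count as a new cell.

I'd let BrdU establish the timing and use the retrovirus to show what the dividing cells produce. Expect most division in the first postnatal week, tailing off through the second and third.

Give one BrdU pulse (50 mg/kg intraperitoneally) at P3, P7, P10, P14, P21 or P28 and perfuse two hours later. Use four pups per age, spread across litters. To catch rare late divisions, give extra animals daily doses from P21 to P27.

Inject about 0.5 µl of virus into cortex at P2, P7 or P14, harvesting at three days and at P28. Keep labelling sparse, and treat clusters as only probable clones. Needle injury itself provokes division, so use separate animals for the BrdU curve.

Count a new astrocyte as a BrdU-positive nucleus with Sox9 and astrocyte morphology after a chase, confirmed in a z-stack. The two-hour pulse instead gives the fraction in S phase, which you should plot per animal. Add Sox10 to exclude oligodendrocyte precursors, the main dividing cells later on. GFAP misses many cortical astrocytes. Don't count touching GFP pairs as new without BrdU, since sister astrocytes can remain side by side after division ends in mice, and may in rats too.

Include a no-BrdU brain, a vehicle injection and the subventricular zone as your positive control. Pilot the staining first, because BrdU denaturation (2 M HCl, 30 minutes, 37°C) destroys GFP fluorescence. Stain with anti-GFP and postfix before the acid.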